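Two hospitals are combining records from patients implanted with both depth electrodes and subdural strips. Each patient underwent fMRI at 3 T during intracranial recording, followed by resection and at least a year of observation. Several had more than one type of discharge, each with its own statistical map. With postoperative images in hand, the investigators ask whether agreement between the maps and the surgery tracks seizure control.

**1. How should the maps be prepared and labelled?**

Threshold each map's positive responses at z > 3.1 and cluster P < 0.01. Call the peaks of the two strongest clusters z1 and z2. Confidence is medium if 0.0813·z1 + 0.6135·(z1 − z2) > 1 and high if 0.025·z1 + 0.080·(z1 − z2) > 0.302. Retain those reaching at least medium, expecting to lose about half, because unscreened maps may predict little.

After coregistering the cavity, label a map fully concordant when its maximum voxel is inside. It is partially concordant when that voxel is outside but within 2 cm and its cluster overlaps. It is partially discordant when the top cluster is untouched but another significant cluster is resected, and fully discordant when none is resected.

**2. Why not count every spared maximum as a predicted failure?**

Only full discordance suggests a poor result. Partial discordance often accompanies a good one, perhaps because signal dropout near contacts splits or downgrades the key activation. Folding partial categories into the extremes can drag negative predictive value from very high to around three in five.

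Apply Fisher's exact test to the two full categories alone, comparing Engel I–II with III–IV. List the partial categories separately, expecting roughly 40% of retained maps there, and call them indeterminate even when the peak is over 2 cm away. They are not established as favourable, and full concordance itself brings success only about half the time.

**3. What needs checking before anyone trusts the answer?**

Repeat the labelling at other thresholds, since cluster extent will change, and see whether resected secondary clusters sit near electrodes. Inspect all of each patient's confident maps, as a second, unresected focus may explain a concordant failure. Remember that maps from one person are not independent. Finally, the approach has modest support and inconsistent results across labs, so each hospital should test it locally, pooling categories only as a sensitivity analysis.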